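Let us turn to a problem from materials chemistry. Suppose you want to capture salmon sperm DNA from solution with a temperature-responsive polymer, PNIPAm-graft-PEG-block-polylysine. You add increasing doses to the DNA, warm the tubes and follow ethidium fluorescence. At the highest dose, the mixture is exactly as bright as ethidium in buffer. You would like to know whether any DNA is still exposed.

A fluorescence specialist would spot that the sample contains polymer while the comparison tube contains none. This kind of polymer can suppress ethidium's glow by around a quarter all by itself. If the background has dropped and the total still matches, something is supplying the difference, and that can be exposed DNA.

Imagine that dye reads 100 and free DNA with dye reads 350. If polymer lowers the background to 75, your sample at 100 holds 25 units of signal out of 250. You would have called ten percent zero.

So, for every dose, make a tube without DNA and treat it identically, warming included. Read everything together. Subtract that tube from its sample, divide by free DNA minus dye alone, and multiply by a hundred. Do measure it, because my figure of a quarter is only tentative.

You now have relative dye accessibility, which should level off with dose. It is an estimate, since polymer may quench differently once bound. Use a gel to confirm binding and light scattering to learn how compact the particles are.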